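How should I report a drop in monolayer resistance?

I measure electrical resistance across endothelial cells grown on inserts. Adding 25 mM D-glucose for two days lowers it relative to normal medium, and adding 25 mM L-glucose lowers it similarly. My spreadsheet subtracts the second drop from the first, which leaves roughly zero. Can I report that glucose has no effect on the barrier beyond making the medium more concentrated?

No, because your subtraction removes everything the two sugars share, including their chemical reactivity. L-glucose is a control for metabolism and can sometimes reproduce a real glucose response.

Repeat your three groups alongside inserts given 25 mM sorbitol, which adds osmolarity without being a reducing sugar. Calculate D-glucose minus sorbitol and L-glucose minus sorbitol, with confidence intervals. A comparable drop with all three solutes supports osmolarity. A clearly larger drop with both glucoses suggests a sugar effect that needs no metabolism. L-glucose is inactive in some assays, so yours needs its own check.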